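A fluorescent dye assay is meant to show whether red light changes nitric oxide in retinal cells. The cells sit in clear buffer, and its contents decide the answer. With pyruvate the signal rises, whereas without fuel it stays unchanged, possibly because the response depends on respiration.

Fly larvae provide a second case. They abandon yeast containing Erwinia bacteria on nutrient agar, but stay on plain agar, where the bacteria probably lack the nutrients to make repellents. In both assays, an omission from the background looks like an inability to respond.

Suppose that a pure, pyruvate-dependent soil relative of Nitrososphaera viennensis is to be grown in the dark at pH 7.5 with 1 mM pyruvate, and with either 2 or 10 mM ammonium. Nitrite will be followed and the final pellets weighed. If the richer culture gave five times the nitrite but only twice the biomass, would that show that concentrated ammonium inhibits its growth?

Here demand rises fivefold while a supporting ingredient stays fixed. Whatever runs out first limits performance, and the variable under study takes the blame. Pyruvate corresponds to the buffer's fuel or the agar's nutrients, although its role is to remove peroxide. A supply problem could therefore be reported as ammonium sensitivity.

In N. viennensis, pyruvate is consumed as ammonia is oxidized, and a shortage probably explains why cells can stop multiplying while nitrite accumulates. Its working recipe is at least one mole of pyruvate per two of ammonium. For the relative this is a suspicion to test. Add a culture with 10 mM ammonium and 5 mM pyruvate, and count cells alongside nitrite. If pyruvate was limiting, the yield per mole of nitrite should recover.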